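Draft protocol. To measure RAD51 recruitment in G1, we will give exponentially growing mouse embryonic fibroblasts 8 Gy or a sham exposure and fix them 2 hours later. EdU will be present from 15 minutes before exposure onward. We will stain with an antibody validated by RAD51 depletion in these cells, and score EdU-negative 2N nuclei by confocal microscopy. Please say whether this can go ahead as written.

Comments. Nonspecific staining is the usual objection to RAD51 foci in G1, but the depletion test answers it.

My concern is that the population keeps moving between treatment and scoring. A group defined afterwards can include newcomers that were treated in a different state. Your 2N group may contain daughters of cells irradiated in G2 or mitosis, which were past replication and so took up no EdU. Their inherited damage would be credited to a G1 response. This probably happens in human fibroblasts despite the G2 checkpoint, and in mouse cells it is a suspicion to test.

Before assigning any foci to G1, add a comparison with mitosis blocked.

1. Find the lowest nocodazole concentration at which shams accumulate mitoses without anaphases or telophases, starting your trials at 50 ng/mL.
2. Treat sham and irradiated cultures with drug or vehicle from 1 hour before exposure until fixation.
3. Verify that irradiated S/G2 cells still make foci in the drug.
4. Score about 200 G1 nuclei per set in each of three experiments, omitting mitotic and 4N cells.
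5. Subtract each matching sham, and attribute to G1 only the response that survives the block.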